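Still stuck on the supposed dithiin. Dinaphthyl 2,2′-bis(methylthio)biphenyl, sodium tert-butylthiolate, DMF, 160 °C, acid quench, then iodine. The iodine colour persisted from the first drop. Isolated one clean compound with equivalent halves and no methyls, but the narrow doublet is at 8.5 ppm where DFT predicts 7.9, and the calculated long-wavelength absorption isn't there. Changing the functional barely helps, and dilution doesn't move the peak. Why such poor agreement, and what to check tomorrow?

My best bet is that you made the dibenzothiophene, so you're calculating the wrong molecule. Hot thiolate can close these biaryls with loss of one sulfur, perhaps because the first thiolate formed displaces methanethiolate from the other ring. That leaves no thiol to consume iodine, and explains the symmetry, deshielded bay protons and missing disulfide absorption.

Tomorrow, get an APCI accurate mass, looking for one sulfur fewer (31.972 lower), and calculate the dibenzothiophene's spectra. Since dithiins can lose sulfur in the source, also try borohydride on a speck, which should leave a dibenzothiophene unchanged.

If confirmed, try a shorter or cooler reaction, monitoring the sulfur count, or reductive demethylation with sodium in liquid ammonia on a small scale, watching for naphthalene reduction. Your fallback is opening the dibenzothiophene with lithium, then trapping with sulfur and oxidising.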